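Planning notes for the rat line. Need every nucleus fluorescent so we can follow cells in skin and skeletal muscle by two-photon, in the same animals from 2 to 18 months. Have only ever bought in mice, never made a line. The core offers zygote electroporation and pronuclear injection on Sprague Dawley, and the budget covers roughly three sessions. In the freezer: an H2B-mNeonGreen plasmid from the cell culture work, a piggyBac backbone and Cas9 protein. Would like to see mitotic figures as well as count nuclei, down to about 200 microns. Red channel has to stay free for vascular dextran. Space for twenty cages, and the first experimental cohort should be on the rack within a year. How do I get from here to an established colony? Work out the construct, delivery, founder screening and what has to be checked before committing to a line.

I'll use piggyBac by pronuclear injection, since electroporation delivers plasmids poorly. The main risk is lifelong histone overexpression in muscle and neurons, so I want one copy of H2B-mNeonGreen with a polyA signal under a moderate promoter such as UBC, avoiding CAG and silencing-prone CMV. CAG-H2B-GFP pigs can develop neurodegeneration months after a normal birth, probably from excess fusion protein, though rats may tolerate it as mice do. H2B stays because NLS reporters disperse at mitosis.

I'll sequence the construct, buy transposase mRNA and start around 2 to 5 ng/µl plasmid, with the core's usual mRNA dose. Two sessions of 100 to 150 zygotes leave one for a repeat or a Cas9 knock-in, either at Rosa26, still with a moderate promoter, or as a promoterless IRES-H2B-mNeonGreen in the Actb 3′ untranslated region.

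I'll screen founders by PCR and ear fluorescence, then outcross three or four. In F1s, around month six, I'll select single copies by ddPCR and map the insertions. Each candidate needs near-complete labelling against DAPI, including satellite cells, visible mitoses, usable signal at 200 microns around 950 nm, and clean separation from dextran.

Before committing, I want Mendelian transmission and normal fertility, weight, gait, grip and muscle histology against littermates. Hemizygous F2s can be on the rack by months ten to twelve, before late toxicity or silencing is excluded, so I'll age F1s ahead of them to 18 months, keep two lines and freeze sperm. That takes six cages for breeding, six for ageing and eight for the cohort.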